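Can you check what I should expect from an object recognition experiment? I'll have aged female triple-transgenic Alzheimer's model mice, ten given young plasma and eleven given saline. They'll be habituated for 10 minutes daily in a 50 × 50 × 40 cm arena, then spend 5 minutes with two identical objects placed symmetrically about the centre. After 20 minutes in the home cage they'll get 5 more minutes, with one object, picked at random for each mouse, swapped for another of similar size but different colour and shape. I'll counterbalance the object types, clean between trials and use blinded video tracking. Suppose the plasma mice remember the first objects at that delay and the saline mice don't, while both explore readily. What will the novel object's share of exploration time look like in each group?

The test relies on a mouse's tendency to investigate something unfamiliar. An animal that remembers the sample objects will spend more of the choice phase at the replacement, while one that has forgotten treats both as new and divides its time about equally. The useful measure is time at the novel object divided by time at both objects, for which chance is 50%. Since both groups explore readily, those ratios should rest on enough exploration to be meaningful.

A mouse might also favour one side of the arena, so could position create or hide a preference? To shift a group's mean, the novel object would have to sit mostly on the favoured side or mostly on the other. You are choosing the replaced object at random for each mouse, so a side preference will raise some scores and lower others, with no systematic push in either group. The split may not be exactly even with ten or eleven mice, but symmetrical placement and habituation should keep any leftover effect small. It adds some scatter without changing the expected pattern. Counterbalancing deals similarly with one object being more attractive, and cleaning limits scent cues.

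Recognition usually produces a moderate preference, because mice still revisit the familiar object. Individual scores will probably overlap between groups, and some saline mice will land well above or below half by chance. Compare each group with 50%, and test the treatment effect by comparing the groups directly.

You should expect the plasma mice to give the novel object clearly more than half of their exploration time, roughly 60–70% as an estimate, and the saline mice to average about 50%. That corresponds to a discrimination index of roughly 0.2–0.4 with plasma and near zero with saline.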